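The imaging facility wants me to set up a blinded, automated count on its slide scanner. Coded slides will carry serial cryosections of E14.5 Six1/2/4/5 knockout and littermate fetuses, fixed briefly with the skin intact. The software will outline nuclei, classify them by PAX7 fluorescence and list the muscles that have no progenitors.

A scanner will record an unstained progenitor as negative, however well I tune it on littermates. With citrate retrieval, these mutants can hold PAX7+ cells that only show after cold acetone, so I must settle the staining before coding the slides.

I'll require identical dissection and fixation, then scan adjacent pilot sections given citrate, acetone or both. Citrate means 15 minutes at 95°C and pH 6, plus 20 minutes to cool. Acetone means 10 minutes at −20°C, plus 10 to air-dry. I'm looking for mutant nuclear signal that is absent from citrate-only and no-primary slides at the same exposure. Any muscle listed as empty will need confirmation with an independent progenitor marker.

Is acetone certain to work? No. Its support is anecdotal, dim cells can escape any stain, and these mutants really do lose most of their PAX7+ back muscle cells.

The pilot will therefore decide. If acetone, alone or combined, exposes extra cells, every coded slide gets that treatment. If it adds nothing, they all get citrate.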